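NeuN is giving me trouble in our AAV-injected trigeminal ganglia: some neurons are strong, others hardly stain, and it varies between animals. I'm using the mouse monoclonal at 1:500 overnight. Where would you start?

I'd start with fixation, the likeliest source of differences between animals. Some variation between neurons is normal for NeuN in sensory ganglia. Standardise postfixation to about two hours in 4% PFA, and on existing sections try citrate retrieval (pH 6, 80°C, 20 minutes), with 0.3% Triton and primary at 1:200 and 1:500. Heat can quench fluorescent reporters, so detect those by antibody.

Stain uninjected ganglia alongside and add ATF3, because injury lowers NeuN. Weak, ATF3-positive neurons mainly on the injected side suggest needle damage or vector toxicity, calling for gentler injection or a lower dose.

If these are mice, run a no-primary control and switch to rabbit NeuN if background is high. For counting, use fluorescent Nissl or PGP9.5, so that pale neurons aren't dropped and your transduction percentage skewed. Even Nissl staining may fade in neurons expressing very high levels of GFP, so check the reporter channel for missed neurons and add them to both the positive and total counts.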